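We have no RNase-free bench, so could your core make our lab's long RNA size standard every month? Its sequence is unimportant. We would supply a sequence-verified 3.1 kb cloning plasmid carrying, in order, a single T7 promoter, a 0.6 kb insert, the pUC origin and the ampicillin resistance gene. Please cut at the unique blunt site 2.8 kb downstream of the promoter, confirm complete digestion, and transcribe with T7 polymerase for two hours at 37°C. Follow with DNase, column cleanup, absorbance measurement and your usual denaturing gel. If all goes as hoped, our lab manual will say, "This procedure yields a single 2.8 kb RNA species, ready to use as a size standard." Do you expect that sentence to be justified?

Let's follow the polymerase and see what would end up in the tube. There's one promoter, and a confirmed complete digest should leave very little circular template to give oversized products. The end is blunt, so we avoid the spurious initiation that 3′ overhangs encourage. And 2.8 kb is comfortably within T7's reach. Any polymerase that gets to the cut should give the right length, give or take a few nucleotides.

But what does it cross on the way? The insert is only 0.6 kb, so about 2.2 kb of this RNA is backbone, including the pUC origin and much of the resistance gene. The sequence may be unimportant to you, but that origin works through RNA. In one direction it encodes RNA I, which ends at a hairpin and U-rich terminator, the kind of signal that can also release T7 polymerase. In the other it encodes the replication primer, which folds extensively and can stay hybridised to its template, potentially obstructing later polymerases. So neither orientation is clearly safe. I can't say what fraction would stop, but there's a real risk of shorter RNAs alongside the full-length one, perhaps around 0.7 to 1.5 kb, depending on spacing.

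Would anything downstream remove them? DNase removes the template, and the column retains RNAs of that size along with the one you want. Absorbance adds them all together, so a good yield tells us nothing about uniformity. The denaturing gel would reveal extra bands, but they'd still be in your tube, and RNase-free handling can't prevent products made by the polymerase itself.

We could gel-purify the top band, though that means extra work and lost yield every month. Since any sequence will do, changing the template once is easier.

So no, I wouldn't expect this plasmid to justify that sentence. Supply one with a 2.8 kb insert screened for T7 termination signals and a blunt site immediately after it, and adopt the wording once our usual gel shows a single band.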